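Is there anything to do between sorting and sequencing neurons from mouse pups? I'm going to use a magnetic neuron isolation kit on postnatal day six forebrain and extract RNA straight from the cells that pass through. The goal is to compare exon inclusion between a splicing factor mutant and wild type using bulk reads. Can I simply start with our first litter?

Use a spare pup first. Other cell types splice differently, so carryover could masquerade as your phenotype. In adult brain, this separation gives some labs 90% neurons and leaves others with lots of endothelium or oligodendrocytes. Pups warrant the same check.

Count cells, quantify RNA, and see by RT-qPCR whether sorting strongly reduces Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap against Map2. Under about 100 ng, choose one full-length, low-input library kit throughout. If Olig2 holds steady, add anti-O4 depletion beforehand. If endothelial markers do, experiment with CD31 beads, which are less proven. If everything drops, start your litter.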